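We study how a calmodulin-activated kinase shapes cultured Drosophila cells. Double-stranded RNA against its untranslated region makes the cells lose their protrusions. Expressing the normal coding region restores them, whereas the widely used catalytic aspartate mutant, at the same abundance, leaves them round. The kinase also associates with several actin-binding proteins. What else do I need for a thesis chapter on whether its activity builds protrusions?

You need a version that is inactive for a different reason. The aspartate substitution might also spoil binding to those partners, which abundance cannot reveal, and another active-site mutant might share the defect.

Change one residue that directly contacts calmodulin, and separately delete the catalytic domain while preserving the partner-binding region. Repeat the rescue at matched expression, recording kinase activity beside protrusion counts. Assay the calmodulin-contact mutant sensitively, since its active site is intact. If any truly inactive version restores protrusions, that outweighs the aspartate mutant's failure. Uniform failure supports a need for catalysis without proving it.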